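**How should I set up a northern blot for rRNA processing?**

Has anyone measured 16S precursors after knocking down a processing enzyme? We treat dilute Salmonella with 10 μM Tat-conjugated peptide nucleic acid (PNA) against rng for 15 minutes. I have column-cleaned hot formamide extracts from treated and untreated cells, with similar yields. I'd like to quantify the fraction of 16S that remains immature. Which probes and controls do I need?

**Best answer**

Your readout depends on band position, so check the extraction before choosing probes. With Tat-PNA-treated cells, hot formamide can change the apparent size of both 16S and 23S considerably, and columns do not cure it. You could mistake that for altered processing.

Repeat the treatment, adding scrambled Tat-PNA. Free Tat or a different carrier is no substitute, as either may look perfectly normal. Extract half of each culture your current way. Stabilize the other half in RNAprotect Bacteria, pellet it, and digest for 5 minutes at room temperature with 0.5 mg/mL lysozyme in TE (pH 8.0). Follow with 3.5 volumes of RLT and ethanol to 60%. Put both halves through miRNeasy columns and compare equal loads on a denaturing gel.

A shift that appears with scrambled conjugate and disappears with lysozyme is an extraction artifact. Its direction and size are not well documented, so judge them from your own lanes.

Then blot the validated lysozyme RNA with precursor-specific and mature-region probes, and compare precursor/(precursor + mature) between targeting and scrambled samples.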